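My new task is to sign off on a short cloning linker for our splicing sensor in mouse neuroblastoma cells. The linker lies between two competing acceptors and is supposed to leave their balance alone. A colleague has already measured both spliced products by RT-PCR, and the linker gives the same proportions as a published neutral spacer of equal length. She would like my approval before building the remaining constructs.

I need to compare the linker with six to nine unrelated spacers of that length, measuring distal / (distal + proximal) in triplicate. Matching one spacer leaves its activity open, because a spacer picked for lacking exonic signals may contain an intronic element. Both could be suppressing the proximal acceptor.

I will also screen all the spacers, junctions included, for conserved intronic motifs, though some active ones will escape detection. After openly removing those whose motif explains their shift, I will average the others and see whether the linker sits within their spread in our cells.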